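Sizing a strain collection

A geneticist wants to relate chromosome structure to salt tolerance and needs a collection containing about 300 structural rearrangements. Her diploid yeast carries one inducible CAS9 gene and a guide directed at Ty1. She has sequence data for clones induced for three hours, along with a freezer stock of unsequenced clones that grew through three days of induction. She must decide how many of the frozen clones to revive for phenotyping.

Scaling the yield by exposure time would make the collection far too small. Most survivors of prolonged induction have lost CAS9, probably through the cutting itself, so they carry a few alterations and then stop changing. Use the pulse yield instead: clones needed equals rearrangements wanted divided by rearrangements per pulsed clone. With about three alterations each, excluding aneuploidy, and half of them structural, she needs roughly 300/1.5, or 200 clones. Those lacking CAS9 count toward this total. Because the supporting evidence is limited, she should sequence a few frozen clones before committing.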